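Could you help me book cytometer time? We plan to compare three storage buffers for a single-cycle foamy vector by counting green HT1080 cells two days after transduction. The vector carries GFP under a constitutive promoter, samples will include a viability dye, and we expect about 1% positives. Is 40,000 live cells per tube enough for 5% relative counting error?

Autofluorescent dead cells would be most people's worry, but your dye lets you exclude them.

What I checked was whether turning green takes an additional viral response, since assays with such a dependency miss positives that never mount it. When GFP belongs to a Tas-responsive indicator, only about a tenth of constitutively marked HT1080 cells turn it on by day two. A Tas-linked marker overlooks the same silent or defective majority.

That shortfall requires a signal dependent on Tas. Your GFP has its own constitutive promoter, so Tas never enters the calculation. At 1% positive, 40,000 cells gives 400 events and about 5% relative error. Book enough time for that count in each tube.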